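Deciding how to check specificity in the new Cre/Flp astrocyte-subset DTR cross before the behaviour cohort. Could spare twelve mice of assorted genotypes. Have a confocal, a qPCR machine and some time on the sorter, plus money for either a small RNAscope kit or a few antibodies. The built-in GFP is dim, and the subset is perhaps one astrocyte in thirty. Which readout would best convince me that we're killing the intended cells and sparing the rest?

I'd buy the RNAscope kit and count cells in sections after DT. It shows both loss and sparing in place, without relying on dim GFP. Use probes for an endogenous subset marker, Aldh1l1 or Sox9 for all astrocytes, and DTR (human or simian HBEGF, matched to your allele). If two genes define the subset, use both and run DTR on adjacent sections.

Allocate three triples to DT, three triples to vehicle, and three each of Cre-only and Flp-only DTR carriers to DT. Vehicle triples show who expresses the receptor, while the single-recombinase mice reveal leak through either stop. Use your planned behavioural regimen and collect about a week after the last dose.

Count blind, per unit area, in four to six matched sections per mouse, aiming for at least 100 subset cells per control. Include a region outside the target. You want the subset largely gone, with other astrocytes preserved and no loss in single-recombinase mice. Total astrocyte counts cannot demonstrate ablation, because a 3% drop disappears in the noise. Avoid GFAP for counting, as it rises after injury, and check neuronal density with a Nissl stain.

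Antibodies are the better buy if your subset has a well-validated protein marker, in which case pair it with Sox9 and anti-GFP. Bulk qPCR is useful support, but sorting rare, dim astrocytes confounds ablation with poor recovery.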